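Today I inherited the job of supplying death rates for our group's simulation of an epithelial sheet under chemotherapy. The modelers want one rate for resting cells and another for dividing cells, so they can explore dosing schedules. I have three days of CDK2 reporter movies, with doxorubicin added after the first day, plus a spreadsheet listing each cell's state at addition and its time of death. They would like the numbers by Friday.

These records come from cells that go on changing state while the drug acts. DNA damage drives some dividing cells into quiescence, yet my spreadsheet calls them dividing forever. If arrest shelters them, I would hand over too low a death rate for cycling cells, and the simulation would undervalue rest.

So I need the post-drug traces, daughters included. I will separate lineages that were CDK2-low at addition, those that went low later, and those that stayed active. Pooled cycling survival equals f × converter survival + (1 − f) × persistent survival, where f is the fraction converting. The modelers need f and all three survival curves.

I must not overcorrect, since converting requires living long enough. I will ignore dips just before death and check the rates by classifying living cells once most switching is over, counting only subsequent deaths.

Before the model treats rest as causal, I want p21 knockouts, which cannot rest spontaneously, compared with wild type in drug and vehicle. Excess drug-induced death would be supportive, though p21 has other functions. I will also flag that two days cannot tell us about regrowth between doses.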